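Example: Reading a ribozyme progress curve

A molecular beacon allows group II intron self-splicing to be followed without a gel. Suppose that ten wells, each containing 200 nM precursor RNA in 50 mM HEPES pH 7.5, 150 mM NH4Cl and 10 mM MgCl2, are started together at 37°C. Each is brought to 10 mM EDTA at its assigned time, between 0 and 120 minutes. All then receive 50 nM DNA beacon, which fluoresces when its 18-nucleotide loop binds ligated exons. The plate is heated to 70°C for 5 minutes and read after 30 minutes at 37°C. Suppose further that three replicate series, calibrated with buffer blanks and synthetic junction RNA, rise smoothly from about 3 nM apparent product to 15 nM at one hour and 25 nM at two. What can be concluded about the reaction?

I first wonder whether equimolar EDTA really stops the reaction. Near this pH it binds magnesium with roughly micromolar affinity, so 10 mM of each leaves around 0.1 to 0.2 mM free. Even a 5% shortfall of EDTA leaves only about 0.5 mM, well below the several millimolar that group II splicing generally needs. Also, every well gets the same heating and final incubation, and the zero-time well reads only 3 nM, which limits how much product those steps could generate.

Could unspliced precursor open the beacon? It might contribute to that initial 3 nM, but it is present from the start and would not explain a steady further rise of 22 nM. The highest reading uses about half the beacon, so it should remain within the range covered by the junction calibration.

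I conclude that the intron is producing ligated exons over time, with about 12 nM formed in the first hour and 22 nM by two hours. That is roughly 0.2 nM per minute, or 11% of the precursor in total. The reaction is slow and still progressing, so these data give an initial rate of about 0.001 per minute relative to total precursor, without establishing the final extent.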